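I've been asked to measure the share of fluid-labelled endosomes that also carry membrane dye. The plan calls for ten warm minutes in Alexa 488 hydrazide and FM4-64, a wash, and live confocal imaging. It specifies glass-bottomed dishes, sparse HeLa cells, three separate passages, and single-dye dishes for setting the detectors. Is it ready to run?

Most people would ask about bleed-through, but the single-dye dishes let me measure and correct that.

What makes me pause is that I'm applying probes from outside and giving meaning to a missing signal. Anything that obstructs access can create such a gap. Acid extraction, for instance, can miss nearly all of a peptide released by leaky bacteria, probably because it is wrapped in membrane vesicles.

In the alga Chara, this very pulse gives single-coloured endosomes that resemble sorting, probably because the wall lets one dye through sooner. There, both dyes should be loaded for 45 minutes on ice before warming.

But that explanation needs a wall between bath and plasma membrane. HeLa cells have none, and in a sparse culture no overlying tissue intervenes either. Both dyes meet the membrane as soon as I add them, so there is no wall crossing to wait for. I'll run the ten-minute warm pulse as written.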